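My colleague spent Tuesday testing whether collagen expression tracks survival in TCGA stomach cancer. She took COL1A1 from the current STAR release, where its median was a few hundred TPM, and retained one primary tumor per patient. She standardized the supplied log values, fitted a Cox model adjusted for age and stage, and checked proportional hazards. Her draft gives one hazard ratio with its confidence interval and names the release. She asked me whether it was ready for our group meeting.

Yes, it is ready. The first thing I look at in an analysis like this is the gene's abundance. For a transcript at around 1 TPM or less, so few reads are available that annotation and assignment choices may matter as much as biology. Two standard quantifications can then rank the same people quite differently. For such a gene I would request a second source, agreement statistics and matching Cox models on the same patients.

Her gene is hundreds of times more abundant than that. Moving a few ambiguous reads in or out of COL1A1 would barely affect anyone's position in the cohort, so I see no reason to hold up the work for another download.

The remaining choices are sound. She counted each patient once, avoided logging the values twice, kept expression continuous and tested the model's main assumption. She should present the hazard ratio per standard deviation as drafted, describing it as an adjusted association within this cohort.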